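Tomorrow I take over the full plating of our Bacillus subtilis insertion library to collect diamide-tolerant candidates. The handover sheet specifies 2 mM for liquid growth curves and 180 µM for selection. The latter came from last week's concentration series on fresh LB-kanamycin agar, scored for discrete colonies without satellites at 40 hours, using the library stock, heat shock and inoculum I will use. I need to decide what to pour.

Empty plates are a risk when a diamide dose is borrowed from broth, where cells probably clear the compound collectively. Our 180 µM was chosen on agar under my exact screening conditions, so I can use it as written. I will pour fresh plates, taking their number as the candidates wanted divided by last week's yield per plate, and include antibiotic-only plates for counts. At 16, 24 and 40 hours I will pick onto diamide-free kanamycin agar, then retest every pick against the parent in liquid.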